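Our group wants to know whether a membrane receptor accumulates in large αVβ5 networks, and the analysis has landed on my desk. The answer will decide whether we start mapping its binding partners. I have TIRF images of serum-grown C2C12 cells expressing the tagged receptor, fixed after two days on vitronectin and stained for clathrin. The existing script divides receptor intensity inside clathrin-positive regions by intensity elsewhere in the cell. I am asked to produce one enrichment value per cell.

Any enrichment value depends on what I call a network. This script would report recruitment to clathrin structures while counting most true network area as background. Worse, these cultures probably contain few large networks, because vitronectin needs around ten days to produce them.

I will request fresh samples on fibrillar collagen I, fixed at 48–72 hours. The preparation is an 8:1:1 cold mix of collagen (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer, ending near pH 7.4 with 26 mM bicarbonate and 20 mM HEPES. It is spun for 3 minutes at 9,000 g at 4 °C, spread very thinly, iced for 5 minutes, warmed for 30 minutes at 37 °C in 5% CO₂, and kept wet. Only pictures support the faster timing, so I want both coatings scored daily for three days first.

Then I can segment interconnected αV and stonin1 signal, confirm that it lacks paxillin, and split it into clathrin-positive and clathrin-free parts. Dividing mean receptor intensity in each by that in adhesion-free membrane will distinguish network enrichment from plaque enrichment.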